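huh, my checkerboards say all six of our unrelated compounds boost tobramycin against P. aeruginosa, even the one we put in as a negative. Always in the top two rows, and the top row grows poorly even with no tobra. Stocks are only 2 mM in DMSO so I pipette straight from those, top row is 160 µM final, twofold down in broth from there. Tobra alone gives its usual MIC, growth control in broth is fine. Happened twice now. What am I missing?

It's almost certainly the DMSO. Getting 160 µM from a 2 mM stock puts 8% DMSO in the top row, 4% in the second and 2% in the third. Around 8% is close to DMSO's own MIC for P. aeruginosa, and lower levels can still slow growth, probably by disturbing membranes, so 4% can plausibly tip it over at sub-MIC tobramycin. Your tobramycin-only and growth controls look normal because they contain no solvent.

To confirm, run a checkerboard with plain DMSO, pipetted and diluted exactly like a compound. If the same two rows shift, you have your answer.

For the repeat, make stronger stocks if solubility allows and hold DMSO at 1% or less in every well, including controls. A 16 mM stock gives 160 µM at 1%. Do the twofold series in DMSO, then transfer equal volumes into broth and check for precipitation. If you're stuck with 2 mM, start at 20 µM, or at 40 µM if a 2% solvent control leaves the growth curve and the MIC unchanged. Don't switch to PEG 400 without the same check, as it also inhibits growth at high concentrations.

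Should DMSO alone do nothing, suspect evaporation along the plate edge, and move those concentrations to inner rows with the perimeter filled with broth.

Don't write off the five test compounds yet, but set aside the top two rows. A real potentiator should lower the MIC at least fourfold against matched solvent, with an FIC index of 0.5 or less for synergy, while your negative stays flat.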